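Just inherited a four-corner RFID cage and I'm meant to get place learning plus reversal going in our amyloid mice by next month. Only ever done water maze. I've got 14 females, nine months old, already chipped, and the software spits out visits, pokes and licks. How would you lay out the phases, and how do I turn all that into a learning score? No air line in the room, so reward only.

I'd plan on about three weeks. Give four days with all doors open, three with doors opening for about five seconds on a poke, then five to seven of place learning with water in one corner per mouse. Follow with five to seven days of reversal to the diagonally opposite corner. Assign three or four mice per corner, balancing genotypes and avoiding each animal's favourite from adaptation. Reward alone works well.

Score the percentage of visits with a poke that were to the correct corner, per mouse per night, with chance at 25%. Leaving out visits without pokes removes much of the idle exploration. For reversal, also score the percentage to the old corner, which measures perseveration. Plot the first night in blocks of 20 visits, since much of the learning happens then, and compare groups with a binomial mixed model with mouse as a random effect. You'll need nontransgenic littermates among the 14 to claim a deficit.

Use licks as your daily welfare check. Confirm that every chip reads on day one, and give water to any mouse that hasn't drunk in 24 hours.

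If preference stays weak, limit water to two daily sessions of an hour or two, with approval. If everyone learns equally well, move the corner every day or two.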